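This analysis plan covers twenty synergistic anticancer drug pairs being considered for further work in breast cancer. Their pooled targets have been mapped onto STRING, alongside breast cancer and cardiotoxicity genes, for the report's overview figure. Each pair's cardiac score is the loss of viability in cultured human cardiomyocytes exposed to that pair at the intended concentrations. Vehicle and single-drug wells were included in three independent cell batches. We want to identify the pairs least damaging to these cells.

Rank the pairs directly by cardiac score, and read a larger loss of viability as greater damage.

A different plan would be needed if the score were a shortest-path separation between targets and toxicity genes. Synergistic pairs without warnings tend to lie nearer both toxicity and disease genes than antagonistic pairs with warnings, so that kind of closeness does not indicate risk. Network propagation with enrichment then separates the signals better, although it remains unreliable for cardiotoxicity. Our score comes from exposed cells. Network position never enters its calculation, and no network correction is called for.

We will calculate percentage loss as 100 × (1 − treated signal/vehicle signal), after subtracting background on each plate. Technical replicates will be averaged within each batch, and each pair's mean and confidence interval will be reported across batches. We will also compare each pair with its component drugs, treating batch as a blocking factor. Pairs with consistently small losses will advance. The conclusion will cover cell survival at these concentrations, since viability does not measure rhythm disturbances.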